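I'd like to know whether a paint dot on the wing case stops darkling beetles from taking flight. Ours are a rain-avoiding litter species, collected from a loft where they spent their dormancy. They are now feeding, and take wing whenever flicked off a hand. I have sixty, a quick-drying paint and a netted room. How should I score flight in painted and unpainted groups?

The thing to ask of any performance test is whether it gives the animal cause to perform, since otherwise reluctance passes for inability. Dormant darkling beetles can show no response to tossing, yet fly off a wet tile standing in water, probably because only the wetness motivates them.

That trap needs beetles that can fly but won't when thrown. Yours have roused and already fly whenever they are launched, so the ordinary stimulus is sufficient.

Use a toss test. Assign thirty at random to each group, handle them alike, and let the paint dry. Toss each beetle from the same height in the netted room, alternating between groups, and compare the proportions that fly away rather than fall.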